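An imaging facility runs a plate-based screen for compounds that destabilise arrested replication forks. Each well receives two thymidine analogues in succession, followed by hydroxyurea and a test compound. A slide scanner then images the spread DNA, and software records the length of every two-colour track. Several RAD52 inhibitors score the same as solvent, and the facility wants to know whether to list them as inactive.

A scanner records length wherever at least one labelled strand remains. A reversed fork's arm contains two nascent strands. If resection from its tip leaves labelled lengths a and b, the track measures max(a, b), so shortening only one changes nothing.

Removing single-stranded DNA leaves roughly min(a, b). Therefore, incubate permeabilised cells with and without S1 nuclease (20 U/mL, 30 minutes, 37°C) before spreading, including solvent controls. Compound-induced shortening that needs S1 and disappears with the MRE11 inhibitor mirin supports hidden degradation. This model is inferred, so pilot it before rescoring the screen.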